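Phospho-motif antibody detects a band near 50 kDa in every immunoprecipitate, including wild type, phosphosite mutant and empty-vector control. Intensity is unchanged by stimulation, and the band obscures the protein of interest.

This is almost certainly the heavy chain of the immunoprecipitating antibody, which runs near 50 kDa and is detected by the secondary. To confirm it, probe a spare blot with secondary alone. An antibody-plus-beads sample without lysate should also show the band.

The quickest fix is a conformation-specific secondary, such as TrueBlot or VeriBlot, which preferentially binds native IgG. Reduce the samples fully with fresh 50 to 100 mM DTT and heat at 95°C for 5 minutes, since incompletely denatured IgG is still detected. A light-chain-specific secondary also works and leaves a band near 25 kDa. If the two antibodies come from different species, a highly cross-adsorbed secondary may be enough.

If the band persists, or appears only when the primary is included, keep the IgG out of the sample. Use covalently coupled antibody beads and elute without reducing agent, using tag peptide (about 150 µg/mL for 3xFLAG) or 0.1 M glycine at pH 2.5, promptly neutralized. Add DTT only after removing the beads. Nanobody resin avoids heavy chain altogether, and a larger tag such as GFP is a fallback that shifts the protein clear.

The current blot says nothing yet about phosphorylation. Repeat with the same controls once the empty-vector lane is clean, and blot for total protein to check recovery.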